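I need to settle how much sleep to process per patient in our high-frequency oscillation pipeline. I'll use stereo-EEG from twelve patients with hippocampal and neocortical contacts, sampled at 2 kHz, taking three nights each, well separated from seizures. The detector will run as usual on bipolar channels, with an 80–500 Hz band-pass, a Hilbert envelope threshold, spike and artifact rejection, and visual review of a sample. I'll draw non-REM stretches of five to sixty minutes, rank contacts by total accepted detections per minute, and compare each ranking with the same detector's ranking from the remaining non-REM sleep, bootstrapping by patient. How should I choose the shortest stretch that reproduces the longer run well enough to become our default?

Short stretches will mainly be limited by event counts. A contact firing once a minute gives about five detections in five minutes, so quiet contacts will swap ranks by chance while busy ones settle early. Detections also cluster and vary with sleep depth, so agreement will probably improve more slowly than counting noise alone suggests. Contiguous draws from across all three nights will capture that, and differences between nights may leave a plateau below perfect agreement.

Could the longest draws use up too much of the reference? Three nights should provide many hours of non-REM sleep, so removing sixty minutes hardly weakens it, and using only the remainder avoids agreement through shared events. Patients are the scarcer resource. Thousands of draws will smooth each curve, but I still have twelve people, which the patient bootstrap properly reflects.

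Total detections will probably be dominated by ripples, including physiological hippocampal ones. That would matter if I were claiming to locate epileptogenic tissue or to sample fast ripples adequately. I am only asking whether less sleep reproduces this detector's usual ranking, and those events belong to that ranking at either length. A persistent artifact could likewise look reassuringly stable, but rejection and visual review already address it, and distance from seizures removes the most obvious temporary distortion.

I'll run the analysis as designed, calculating Spearman agreement with the remaining sleep at 5, 10, 15, 20, 30, 45 and 60 minutes. Since routine use will involve a single draw, I'll summarize each patient by the tenth percentile of their correlations. The default will be the shortest duration for which the mean of those values has a lower 95% bootstrap bound of at least 0.8, a judgment I'm fixing before seeing the curves. If sixty minutes falls short, we keep processing the longer run.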